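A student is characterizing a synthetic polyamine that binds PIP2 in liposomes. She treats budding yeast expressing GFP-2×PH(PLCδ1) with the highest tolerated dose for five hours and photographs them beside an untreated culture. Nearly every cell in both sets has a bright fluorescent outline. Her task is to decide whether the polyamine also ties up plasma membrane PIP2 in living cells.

These images cannot settle the question. At normal PIP2 levels, the reporter can remain on the membrane through hours of exposure to an active binder, probably because it holds the lipid more tightly. The essential step is to lower PIP2 partway before judging the compound.

1. Introduce galactose-inducible myristoylated p110α, a mammalian PI3K that converts PIP2 to PIP3. Prepare a matching kinase-dead strain. The CAAX-anchored form depletes too severely to leave room for a further effect.

2. Grow both reporter strains in raffinose, then add 2% galactose for five hours, with and without polyamine. The active enzyme alone must give intermediate labeling. Adjust induction until it does.

3. Score the percentage of membrane-labeled cells in all four groups, counting over 100 cells per group in at least three experiments. Set the final sample size from a pilot in the active strain.

4. For each strain, subtract the treated percentage from the untreated percentage. Sequestration predicts a larger drop with active enzyme. Record membrane spots separately, since they do not establish PIP2 specificity.

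5. Test growth without the reporter, using soluble p110α, which is harmless alone. Spot serial dilutions on glucose and galactose plates containing a tolerated dose, and compare strains on the same medium. On galactose, a binder should inhibit the active strain more than the kinase-dead strain.

6. Repeat with PLC1 overexpression against empty vector. Calcofluor white or Congo red should show no such interaction, which argues against general wall stress.

7. For indirect support, test whether the polyamine reduces the Ypk1 T662 phosphorylation induced by two hours of 2 µM myriocin.

Agreement supports reduced PIP2 availability, but separating sequestration from depletion requires measuring total PIP2. The approach rests on neomycin alone, and stronger or more permeant binders might displace the reporter unaided.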